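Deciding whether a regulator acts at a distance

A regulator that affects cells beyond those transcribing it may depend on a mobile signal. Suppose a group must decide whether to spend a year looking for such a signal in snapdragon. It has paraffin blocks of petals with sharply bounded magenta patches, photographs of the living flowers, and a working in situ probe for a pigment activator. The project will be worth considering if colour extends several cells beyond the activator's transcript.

Most people would first map the hybridized sections onto the flower photographs. Curvature and shrinkage, however, can create the very gap that suggests movement. Instead, photograph each section before removing its paraffin, because snapdragon pigment can persist through embedding and vanish only during dewaxing and hybridization. Rephotograph after detection, superimpose the images by anatomy, and count cells between the two edges. Pursue mobility only if the gap exceeds alignment error and younger buds exclude earlier, broader expression. The positional accuracy of retained pigment is unmeasured, so verify small gaps against fresh tissue.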